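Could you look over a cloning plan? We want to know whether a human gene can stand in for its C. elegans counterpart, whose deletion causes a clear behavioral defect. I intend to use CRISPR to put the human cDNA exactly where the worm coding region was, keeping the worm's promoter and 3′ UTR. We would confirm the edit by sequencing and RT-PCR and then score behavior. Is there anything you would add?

A knock-in can pass both checks and still act like a deletion, even when one copy of the human gene is capable of substituting. Keeping both native flanks therefore risks a false negative.

Start from the arrangement that works for PTEN at daf-18: native promoter, GFP::T2A, in-frame human cDNA with a stop codon, unc-54 3′ UTR, and the selection cassette retained downstream. Adopt all of it, since the decisive element is unknown, unless your gene needs its native UTR regulation. Support comes from one gene, so confirm rescue beside wild type and a matched null.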